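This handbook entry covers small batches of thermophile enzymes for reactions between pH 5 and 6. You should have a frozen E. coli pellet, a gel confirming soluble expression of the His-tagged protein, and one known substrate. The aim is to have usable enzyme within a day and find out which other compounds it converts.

The usual shortcut is to heat neutral lysate and keep the supernatant, but that material can largely precipitate on acidification and give false negatives.

1. Lyse for an hour at 37 °C in 0.1 M Tris pH 8.0, 1 mg/mL lysozyme and 0.1 mM PMSF, then clarify. This releases enzyme gently.
2. Capture it on cobalt or nickel resin and wash at neutral pH. This replaces heating, even when purity is unimportant.
3. Elute at pH 7.4 with 10 mM phosphate, 50 mM NaCl and 25 mM EDTA, because acidic elution can reduce yield. For enzymes needing chelatable metals, substitute about 240 mM imidazole and desalt.
4. Lower the pH only when mixing reactions. Measure it, because the eluate also buffers.
5. Incubate a trial aliquot at assay pH, concentration and temperature for the full duration, then spin it. Run both fractions on a gel to expose precipitation, and verify activity on the known substrate.

The warning rests on a single enzyme. Heating remains acceptable for others whose preparations pass step 5.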